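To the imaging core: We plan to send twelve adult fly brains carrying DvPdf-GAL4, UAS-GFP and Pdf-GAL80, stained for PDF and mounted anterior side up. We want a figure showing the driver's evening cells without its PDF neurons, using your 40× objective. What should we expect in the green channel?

Your figure relies on clearing a whole cell class, and any members that a tool misses can pass for the remaining class. That happens in mouse cortex, where neurons missed by a small tracer injection get assigned to the wrong projection type.

The equivalent here would require a repressor that fails against this driver in PDF cells. One Cry-GAL80 copy does fail that way, sparing the PDF-positive small ventrolateral neurons although they contain CRY. But subtraction depends on the pairing, and you have Pdf-GAL80, which blocks DvPdf-GAL4 in PDF neurons.

Expect the PDF-stained cells to lack GFP, with label remaining in the fifth small ventrolateral neuron and about four dorsolateral neurons per hemisphere. Send the brains as planned, and we'll collect standard two-channel stacks.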